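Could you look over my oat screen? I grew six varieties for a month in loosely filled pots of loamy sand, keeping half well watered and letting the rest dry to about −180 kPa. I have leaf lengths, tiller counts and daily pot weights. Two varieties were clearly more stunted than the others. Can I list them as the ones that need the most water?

Not yet, because you may mainly have ranked sensitivity to hard soil. Even loose loamy sand can harden from about 0.3 to 1 MPa with such drying, and 0.75 MPa stunts amply watered wheat. The evidence is indirect and comes from wheat, so check your oats.

Probe wet and dry pots with a 2 mm, 30° cone penetrometer. Then grow the varieties in sand columns standing in nutrient solution, loaded with 17 kg on a 14 cm disc or a foam dummy. If stressed-to-control leaf length ratios and rankings match your screen, root impedance is the likely cause.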